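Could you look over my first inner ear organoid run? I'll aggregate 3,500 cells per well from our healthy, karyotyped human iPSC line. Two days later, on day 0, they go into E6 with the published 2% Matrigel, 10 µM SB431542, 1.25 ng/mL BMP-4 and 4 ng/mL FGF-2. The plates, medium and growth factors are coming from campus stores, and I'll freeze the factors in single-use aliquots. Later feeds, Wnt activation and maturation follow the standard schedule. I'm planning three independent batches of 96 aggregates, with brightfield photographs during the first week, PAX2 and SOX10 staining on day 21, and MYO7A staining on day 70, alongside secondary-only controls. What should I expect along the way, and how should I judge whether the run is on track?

The step most likely to decide this run comes in the first three days. BMP-4 pushes the aggregate surface toward non-neural ectoderm, and the cells respond to what you add plus what they make themselves. The published 1.25 ng/mL suited particular cell lines and a particular BMP-4 preparation. Your line's own signaling and your lot's potency may differ, and a normal karyotype says nothing about either. Too little favors neural tissue, while too much favors epidermis or other non-otic fates. The dose may well work, but if it doesn't, three batches could fail identically.

Your other choices worry me less. Single-use aliquots prevent freeze-thaw losses, and unsuitable plates would reveal themselves through poor aggregation before day 0. Secondary-only controls cover background, although they cannot tell you that a stained structure is otic.

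Expect compact spheres on day 0 and a thin, translucent surface epithelium around days 3 to 4, which should thicken and ruffle after the FGF and BMP-inhibitor step. Persistently dense, smooth aggregates suggest too little BMP, while ballooning cysts suggest too much. Otic pits and vesicles should emerge around days 12 to 18. On day 21, look for PAX2 and SOX10 together in epithelium surrounding a lumen, since PAX2 alone can be neural and scattered SOX10 cells are often neural crest. By day 70, some aggregates should have MYO7A-positive cells arranged within vesicle linings. Healthy growth alone is weak reassurance, because the wrong tissues also grow well.

I would make the first batch a BMP-4 titration, with 16 aggregates each at 0, 0.625, 1.25, 2.5, 5 and 10 ng/mL and everything else unchanged. Hold the other batches until day 21, then choose the dose giving the largest fraction of aggregates with double-positive vesicles and run them at that dose from the same lot.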